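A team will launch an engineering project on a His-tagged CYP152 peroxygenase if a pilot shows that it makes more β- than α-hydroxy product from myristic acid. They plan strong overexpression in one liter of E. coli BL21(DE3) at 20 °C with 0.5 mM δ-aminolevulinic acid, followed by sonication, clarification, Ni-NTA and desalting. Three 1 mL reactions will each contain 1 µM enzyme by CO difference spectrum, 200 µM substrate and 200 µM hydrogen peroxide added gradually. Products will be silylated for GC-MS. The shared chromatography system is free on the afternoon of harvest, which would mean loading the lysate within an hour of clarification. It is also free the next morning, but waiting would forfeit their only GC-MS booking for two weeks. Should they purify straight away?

The best reason to wait would be that strong overexpression can outrun heme supply, even with δ-aminolevulinic acid, leaving some protein without its cofactor. Standing in lysate might conceivably improve occupancy. But you are dosing by CO difference spectrum, which counts thiolate-ligated heme, and apoprotein makes neither product. Poor loading would cost you yield without being expected to change the β to α ratio. The three reactions need only 3 nmol in total, or about 0.15 mg assuming a 50 kDa protein, which even a disappointing liter should supply.

The CO assay itself deserves a thought, since it suits P450s that reduce readily with dithionite, and peroxygenases can reduce incompletely. That would make you underestimate the enzyme and add somewhat more than 1 µM. It would matter for a turnover number, but much less for a comparison of two products in the same tube, and waiting overnight would not fix it.

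Next I would consider what a quick preparation carries along. Host catalase could consume peroxide, but Ni-NTA should remove most of it, and a trace would mainly lower conversion. Imidazole can bind the heme, but you are desalting. Fatty acids from E. coli can remain in the active site, but they are mostly C16 and C18, their products separate from those of myristate by GC-MS, and roughly one equivalent would face a 200-fold excess of substrate. None of these improves by morning.

That leaves the reaction and readout. Peroxide can damage the enzyme or drive further oxidation of the products, but gradual addition of a single equivalent limits both. Some CYP152 enzymes also decarboxylate the substrate, yet your criterion concerns the two hydroxy acids, whose silyl derivatives give distinct fragments. Again, the age of the lysate has no useful bearing on either point.

Waiting therefore offers no clear benefit to this measurement, while exposing the enzyme to proteases overnight and costing you two weeks. I am highly confident in the afternoon slot, so purify straight away and keep the GC-MS booking.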